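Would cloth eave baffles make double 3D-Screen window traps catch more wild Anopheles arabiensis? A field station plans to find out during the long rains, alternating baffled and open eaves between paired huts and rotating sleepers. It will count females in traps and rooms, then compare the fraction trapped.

Compare trap counts directly, species by species. Each collected female adds to either the trap count T or the room count R, so the odds of being in the trap are T/R. Between treatments,

odds ratio = trap ratio / room ratio.

An emptier room alone therefore improves the fraction. Baffles can add roughly 20 percentage points without detectable extra catch, though labs' results vary, so check yours.

Estimate both baffled-to-open ratios, adjusted for hut, sleeper and date. Claim more capture only when the trap ratio's confidence interval clears one.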